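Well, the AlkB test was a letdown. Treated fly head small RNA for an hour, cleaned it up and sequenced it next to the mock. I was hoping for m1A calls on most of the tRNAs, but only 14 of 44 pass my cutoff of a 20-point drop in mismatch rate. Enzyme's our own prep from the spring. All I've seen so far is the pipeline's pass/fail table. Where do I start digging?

Start with the mismatch rates behind the table. For all 44 tRNAs, pull depth and mismatch rate at position 58 in both samples, and plot treated against mock. Locate that position from the tRNA structure, since it often isn't the 58th base in the reference. A tRNA starting at 15% can never pass a 20-point cutoff, even with complete demethylation.

If the failures start low and fall close to background, the enzyme worked and the cutoff is the problem, which is my first bet. Use a relative drop instead, perhaps at least 50%, with 100 reads per sample and 5% mismatch in the mock, then confirm with replicates. If mock rates are low throughout, count reverse transcription stops too. SuperScript enzymes often stop at m1A, and libraries needing both adapters before reverse transcription lose those molecules. TGIRT or Induro would help.

If the failures start high and fall only partway, suspect incomplete demethylation from ageing enzyme, oxidised cofactors or folded tRNA. Try an enzyme titration from about one to five times molar excess over RNA, with 50 to 100 micromolar ferrous iron, 0.3 to 1 millimolar 2-oxoglutarate and 2 millimolar ascorbate, making the iron and ascorbate fresh. Briefly heat and snap cool the RNA first, and avoid EDTA carryover. Check m3C32 in serine and threonine tRNAs in your existing data, since it is another good AlkB substrate and should drop too.

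If the failures mostly have few reads or erratic rates, look at mapping. Collapse identical tRNAs, add CCA to the references and allow enough mismatches to retain heavily modified reads. Strict alignment selectively discards those from the mock, shrinking the apparent drop.

Before sequencing again, test your prep by primer extension on one abundant tRNA, or by nucleoside LC-MS. If fresh cofactors and more enzyme don't remove most of the m1A, make or buy a new batch and freeze it in single-use aliquots.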